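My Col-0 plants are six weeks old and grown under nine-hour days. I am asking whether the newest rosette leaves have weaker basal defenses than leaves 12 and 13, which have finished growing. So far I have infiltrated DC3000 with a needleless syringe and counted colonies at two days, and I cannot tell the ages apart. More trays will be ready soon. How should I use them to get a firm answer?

Give half of those plants an existing coronatine-deficient (cor−) mutant and the rest its wild-type parent. More wild-type replicates alone could just sharpen a misleading answer. DC3000 can reach the same population at both ages even when cor− grows better in young leaves. The probable reason is that coronatine suppresses salicylic acid defenses within the leaf.

1. Choose both ages from each plant, staying beyond leaf ten. Young leaves should have cell division across more than half the blade, which you can establish with a cyclin B1 reporter. Leave out those that are only expanding, and any that are senescing.
2. Suspend each strain at OD600 0.0002 in 10 mM MgCl₂ and infiltrate. Plate some discs straight away to confirm that starting populations match.
3. After 48 hours, take eight samples for every age and strain, each containing four discs from separate leaves. Grind, dilute and plate them.
4. Use a pilot to judge whether you need more replication, then complete three independent experiments.
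5. Calculate D = mean log₁₀ CFU/cm² in young leaves minus that in mature leaves, with a confidence interval for each strain. Make cor− your primary comparison and test the age × strain interaction.
6. Spray separate plants with water or 50 µM benzothiadiazole, a salicylic acid analogue, and measure PR1 expression at 24 hours. Expect stronger induction in mature leaves.

If D is positive for cor− and near zero for the parent, your mature leaves have additional resistance that the wild type overcomes. Avoid crediting it entirely to NPR1-dependent signaling, because the age difference can persist without NPR1.

Findings elsewhere are mixed, so let your repeats and the PR1 assay show whether this holds in your chamber. For now, report only that you detected no difference in wild-type growth.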